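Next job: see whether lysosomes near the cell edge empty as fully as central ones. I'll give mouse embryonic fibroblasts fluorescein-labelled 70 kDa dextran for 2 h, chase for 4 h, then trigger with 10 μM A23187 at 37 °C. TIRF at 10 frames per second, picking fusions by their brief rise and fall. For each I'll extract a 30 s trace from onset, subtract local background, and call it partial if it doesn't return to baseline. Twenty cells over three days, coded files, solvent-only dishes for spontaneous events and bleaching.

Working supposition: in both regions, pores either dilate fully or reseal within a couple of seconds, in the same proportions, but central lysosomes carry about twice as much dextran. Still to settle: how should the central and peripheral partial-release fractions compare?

The score depends on whether dextran remains at the fusion site after 30 s, so the first question is whether slow, continuing escape could be mistaken for release that has stopped. That would require a narrow pore to keep leaking for tens of seconds. Under the working supposition, every pore has dilated or resealed within about two seconds. After dilation, 70 kDa dextran should clear the site within roughly a second or a few seconds, even in the confined space beneath the cell. After resealing, the remainder is trapped. The window is therefore ample to separate the two outcomes.

The second question is whether the larger central load biases the call. Doubling the cargo doubles both the peak and any remainder, but complete release still leaves nothing and takes only slightly longer to fade into the noise. A bias would arise if many resealed lysosomes retained so little that only the central ones were detectable. A pore that never dilates should hold back a substantial share of such a large dextran, so these borderline cases are likely to be few.

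Finally, fluorescein brightens when the lumen is neutralised and dims again as a resealed lysosome reacidifies, which could hide retained cargo. Reacidification generally takes tens of seconds to minutes, however, so retention should appear as a plateau or slow decline, distinct from rapid emptying. To create a regional difference, quenching would have to be both fast and unequal between regions, and nothing given suggests that.

The central and peripheral partial-release fractions should be about the same, each reflecting the shared proportion of pores that reseal. Central events should be roughly twice as bright at comparable depth in the evanescent field, with correspondingly larger residual signals, but they should not be scored as partial appreciably more often.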